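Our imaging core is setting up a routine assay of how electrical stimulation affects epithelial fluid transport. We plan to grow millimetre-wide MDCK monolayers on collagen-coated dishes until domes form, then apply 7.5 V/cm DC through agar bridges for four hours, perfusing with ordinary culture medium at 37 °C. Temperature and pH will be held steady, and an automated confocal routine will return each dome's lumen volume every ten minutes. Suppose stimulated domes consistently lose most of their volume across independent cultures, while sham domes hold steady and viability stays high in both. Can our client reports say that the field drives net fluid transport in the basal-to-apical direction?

MDCK cells on a dish face the medium with their apical surfaces, so a dome's lumen is a basal compartment, inflated by apical-to-basal transport. Shrinkage therefore has the right sign for basal-to-apical flow. Steady temperature and pH, agar bridges and high viability make heating, electrode products and cell death poor explanations, while the shams exclude spontaneous collapse.

The proposed claim also requires that the lost fluid crossed the epithelium and that the field drove it across. A dome, however, is a pressurized blister under a stretched cell sheet, and its volume holds steady when inward pumping balances outward leakage. If the field loosens tight junctions or slows sodium absorption, the existing pressure will empty it. Fluid would then move apically by passive leakage, even while active transport continued in its usual direction.

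The fluid need not cross the epithelium at all. MDCK sheets migrate collectively in fields of a few volts per centimetre, and four hours allows substantial remodelling of their attachments. In a monolayer only a millimetre wide, every dome lies within about half a millimetre of a free edge. Loosened adhesion could open a drainage path beneath the sheet, collapsing domes even if apical-to-basal pumping had increased. This would be reproducible, absent from shams and compatible with healthy cells, so the volume traces cannot exclude it.

The directional claim thus carries a real risk of being wrong, even in sign. Reports should say that stimulation reduces dome volume. A statement about transport direction should await a direct measurement of fluid flux across an edge-sealed monolayer on a permeable support, under comparable stimulation and with no hydrostatic pressure difference.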